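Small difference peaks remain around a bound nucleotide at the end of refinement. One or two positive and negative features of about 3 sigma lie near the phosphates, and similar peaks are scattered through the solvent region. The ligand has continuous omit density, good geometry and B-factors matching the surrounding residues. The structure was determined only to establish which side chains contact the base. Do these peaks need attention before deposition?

No, you can go ahead and deposit. A difference map contoured at 3 sigma will show some peaks even when the model is essentially complete, because the contour is scaled to the map's own variation. Yours are no stronger near the phosphates than in the solvent, so they look like ordinary noise. Continuous omit density, good geometry and matching B-factors are the evidence that matters, and small ripples at the phosphates won't change which side chains contact the base.

As you prepare the deposition, your time is better spent on the following:

- Check the orientations of any Asn, Gln or His side chains contacting the base, using MolProbity and the hydrogen bonding pattern, since a flip would change your description of recognition.
- Read the ligand section of the wwPDB validation report, which is what reviewers will see. A real-space correlation above about 0.9 is reassuring.
- Save an omit map figure showing the nucleotide and contacting residues, with the map type and contour level in the legend.

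Avoid adding waters or alternate conformations just to flatten the peaks, as that only fits noise. I'd reopen the model only for a feature well above the background, around 5 sigma, in a chemically sensible position such as a metal site.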